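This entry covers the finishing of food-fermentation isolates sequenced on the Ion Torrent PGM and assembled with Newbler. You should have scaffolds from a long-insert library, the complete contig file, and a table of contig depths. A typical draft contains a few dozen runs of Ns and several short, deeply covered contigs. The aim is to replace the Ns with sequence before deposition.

The customary approach joins contigs only when their ends agree completely, which discards many true bridges. Whatever the instrument, a contig assembled from several repeat copies can terminate in sequence that borders only one of them.

1. Query all contigs with the last kilobase on each side of the gap using BLASTN, because local alignment can stop before a foreign tip.
2. Keep correctly oriented matches entering the gap with over 95% identity and an E-value under 1e-10. Score only the aligned part, so that the tip cannot disqualify a real overlap. These cutoffs have not been optimised.
3. Examine every unaligned tip, because no length limit is established. A match to another gap's flank suggests where it belongs.
4. Continue until both sides connect. Reuse deep contigs, since they represent several copies.
5. Trim disagreeing repeat tips and preserve the unique flank before merging. Otherwise you transplant DNA from another locus.
6. Write each overlap once, since simple concatenation creates duplications.
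7. Verify the fill length and remapped pair spacing, because a good overlap alone does not prove the path.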